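Does a successful reaction tell you what you've made? Consider, dear student, a peptide fragment containing azasulfurylglycine, a sulfonyl-bearing residue. Activation can snap it, possibly after a nitrogen loses its proton, so that a shortened piece joins the resin and satisfies the usual colour test.

Similarly, a protein whose cysteine is blocked can still take up maleimide dye overnight, on its amines, and even work in a binding assay. In both, an overlooked reactive group yields products nobody intended.

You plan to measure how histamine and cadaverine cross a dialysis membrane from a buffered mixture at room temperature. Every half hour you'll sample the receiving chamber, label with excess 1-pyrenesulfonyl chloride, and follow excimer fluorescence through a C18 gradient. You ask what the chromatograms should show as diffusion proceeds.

You're likewise trusting a reagent to do just one thing, although extra reactive groups invite extra outcomes. Histamine's ring is the overlooked group this time. Its products could suggest that the membrane sheds contaminants, or exaggerate how much cadaverine has crossed. Those other chemists must prevent their side products, but you need only account for yours.

Be prepared for four rising peaks. Cadaverine, being linear, gives one. Fully labelled histamine can give three, widely spaced, all with excimer emission and the same two-pyrene mass, for reasons still unsettled. Locate them beforehand with a histamine-only standard and a blank. Get the one just after cadaverine resolved to at least 1.5, and use histamine's summed area for calibration and every time point.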